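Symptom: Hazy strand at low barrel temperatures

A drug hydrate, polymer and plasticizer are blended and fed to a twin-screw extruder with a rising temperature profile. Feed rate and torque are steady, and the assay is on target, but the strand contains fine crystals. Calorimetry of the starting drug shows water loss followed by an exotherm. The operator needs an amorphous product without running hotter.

Likely cause: The hydrate becomes disordered as it dries, then recrystallizes before the polymer is fluid enough to dissolve it.

Remedy: Take the drug out of the blend. Melt polymer and plasticizer upstream, then cool them to within the drug's dehydration range, below the exotherm. Meter fully hydrated drug through a second port directly before a 90° kneading block, so that it loses water while being worked into the melt.

Check: Evidence is limited to one formulation, so compare with identically processed anhydrous drug under polarized light. Hydrates that convert straight to anhydrous crystals will not benefit.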